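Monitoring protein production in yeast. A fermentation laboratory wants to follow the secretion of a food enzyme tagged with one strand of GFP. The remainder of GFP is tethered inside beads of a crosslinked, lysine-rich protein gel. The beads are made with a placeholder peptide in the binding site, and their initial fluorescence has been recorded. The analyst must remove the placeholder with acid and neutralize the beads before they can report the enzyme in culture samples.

Lysine makes this support positive, so negative residues around the vacated site may adhere to it during neutralization. Low-salt processing can thus empty the sensor yet disable it. Include concentrated NaCl in both the acid and the refolding washes. Start at 1.0–1.25 M, the range suited to positively charged Ultrabithorax fibers, where 0.5 M screens inadequately and 1.5 M leaves excessive background. Because the mechanism is inferred and this gel differs, try 0.5–1.5 M in 0.25 M steps. Select the concentration giving the highest ratio of fluorescence with fresh peptide to fluorescence without it.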